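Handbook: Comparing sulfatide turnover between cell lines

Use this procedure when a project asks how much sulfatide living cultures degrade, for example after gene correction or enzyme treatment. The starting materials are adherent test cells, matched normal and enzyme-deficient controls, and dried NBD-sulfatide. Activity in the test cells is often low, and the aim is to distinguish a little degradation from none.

1. Prepare 5 nmol NBD-sulfatide in 1.5 µL methanol plus 1.5 µL FuGENE HD per 35 mm dish. Like DNA, this negatively charged lipid can travel with a cationic reagent. Albumin, the customary carrier, supplies only about a third to a quarter as much. Evidence across cell types is thin, so compare uptake and viability with both carriers in any new line.
2. Load subconfluent cells for 6 hours at 37 °C, omitting phenol red to limit background. Confirm internalization by looking for perinuclear vesicles.
3. Wash, chase for 18 hours, and collect the medium. Fluorescent products are mostly exported, so cell extracts alone understate turnover.
4. Concentrate the medium's lipids on conditioned C18, washing with 4 mM HCl and eluting with chloroform/methanol (1:1).
5. Dry, redissolve and resolve by TLC in chloroform/methanol/acetic acid (190:9:1), with NBD standards for identification. Scan near 473 nm excitation and 537 nm emission.
6. Read the bands against both controls and look for galactosylceramide. Fatty acid alone is inconclusive, since deficient macrophages and microglia also release it.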